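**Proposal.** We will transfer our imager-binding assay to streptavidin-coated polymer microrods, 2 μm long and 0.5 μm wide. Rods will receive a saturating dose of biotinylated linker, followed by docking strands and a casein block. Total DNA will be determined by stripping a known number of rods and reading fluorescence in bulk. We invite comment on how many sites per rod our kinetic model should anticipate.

**Review.** The proposed assay takes the surface apart before measuring it. Any such measurement counts buried and exposed molecules alike, so it can overstate what is available on the intact object.

Stripping will recover the rods' DNA whether or not an imager could have bound it. I suspect that the working number will be much smaller, in which case the fit would attribute scarce binding to poor affinity.

My grounds are that 1 μm streptavidin beads prepared in this sequence can display hundreds of DNA-PAINT sites despite a nominal 3 × 10⁵. Crowding may be responsible, but the evidence covers one product and cannot supply a figure for rods. Please add a direct count over whole rods, using inclined illumination and an astigmatic lens. Begin with 500 pM imager for 30 minutes, aiming at about one event per site. Merge localizations into events and invert simulations spanning a range of site numbers. The corrected count should hold steady at a second imager concentration. Use it in the model, keeping the on-rate assumed in the simulations.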